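A DNA repair biochemist would naturally assume that polymerase background stays constant as other proteins are added. Yet the mismatch sensor Msh2-Msh6 nearly erases it once the sensor outnumbers the polymerase's sliding clamp, possibly by monopolising that clamp.

My other reading concerns fungicides that block succinate dehydrogenase. Quinone, added to drive the enzyme's assay, contests their binding site and makes them seem feeble. Either way, adding one component appears to deprive another of something it needs.

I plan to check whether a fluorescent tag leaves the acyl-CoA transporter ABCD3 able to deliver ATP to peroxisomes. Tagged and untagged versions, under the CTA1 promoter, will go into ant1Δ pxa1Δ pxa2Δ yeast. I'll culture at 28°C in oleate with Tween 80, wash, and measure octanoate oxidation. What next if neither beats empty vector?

I too am adding something that wants the same machinery as my analyte, and that usually depresses the reading. ABCD3 is my clamp, and oleoyl-CoA from the medium is my quinone, probably displacing ATP. Both constructs would look dead, telling me nothing about the tag. Unlike quinone, though, this competitor forms inside cells, and washing doesn't lift the effect.

So the culture has to change. I'll grow both strains and empty vector overnight on 2% ethanol, which is known to leave sufficient β-oxidation. Oleate goes, and so does Tween 80, being an oleate ester. Only when untagged ABCD3 shows a clear gain there will I judge the tag.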